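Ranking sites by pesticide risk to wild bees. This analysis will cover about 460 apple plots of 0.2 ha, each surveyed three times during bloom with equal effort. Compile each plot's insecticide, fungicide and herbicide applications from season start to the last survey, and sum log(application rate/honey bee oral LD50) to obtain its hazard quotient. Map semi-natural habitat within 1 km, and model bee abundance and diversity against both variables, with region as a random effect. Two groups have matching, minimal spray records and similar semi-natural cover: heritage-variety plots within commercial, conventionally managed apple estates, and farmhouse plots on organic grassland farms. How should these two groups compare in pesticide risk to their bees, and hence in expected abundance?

Matching spray records and habitat cover give the two groups the same predicted abundance within a region. That comparison assumes that exposure outside the plot is either small or equal between groups. A 0.2 ha plot is only about 45 m across, whereas solitary bees commonly forage over a hundred metres or more, and bumblebees farther. Even a 300 m foraging radius encloses about 28 ha, of which the plot is less than 1%.

The unrecorded exposure does not cancel. Around a heritage plot lie conventionally treated apples, flowering at about the same time and attracting the same bees. Those bees encounter fungicides during bloom, insecticides before and after it, and residues on ground flowers, while drift can reach the plot itself. Around a farmhouse plot lies essentially unsprayed grassland. Since both groups apply little themselves, the surroundings probably supply most of the estate bees' dose. Neither semi-natural cover nor a regional random effect captures this difference.

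The surroundings also differ in food and nesting opportunities. Mass apple bloom can spread bees thinly across an estate, while an isolated farmhouse orchard can concentrate them. This could affect counts appreciably, so an abundance gap cannot be assigned wholly to toxicity, although it would not reverse the exposure ranking.

The heritage plots should therefore carry substantially higher pesticide risk and probably have fewer wild bees, despite identical scores. The size of the abundance gap cannot be predicted from these records. As planned, the analysis would label exposed plots as low risk and probably weaken the estimated pesticide effect. Hazard should instead be weighted by area and distance across the foraging range, using estate records or crop-specific spray estimates, with surrounding orchard cover considered alongside it. Residues in bee-collected pollen from a subset of both groups would check the revised ranking.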